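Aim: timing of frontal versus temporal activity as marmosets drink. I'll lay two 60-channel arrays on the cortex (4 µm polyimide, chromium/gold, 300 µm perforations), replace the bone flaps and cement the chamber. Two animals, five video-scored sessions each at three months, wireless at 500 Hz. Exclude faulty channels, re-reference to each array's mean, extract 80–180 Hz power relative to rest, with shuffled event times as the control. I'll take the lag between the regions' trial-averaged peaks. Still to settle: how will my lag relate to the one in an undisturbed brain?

For the implant to change the lag, it has to shift the time course in one region more than in the other, either by disturbing the cortex or by distorting what I record.

Polyimide 4 µm thick bends very easily and should follow the marmoset's nearly smooth cortex with little pressure. Nothing penetrates the tissue or cuts the connections between the regions. The perforations let fluid pass, and replacing the bone limits the cooling and drying that could slow exposed cortex. By three months, the effects of anaesthesia and acute swelling will be long gone.

Could tissue growing under the arrays matter? Some is likely, and it may be unequal between regions. It would weaken the signal and blur it spatially, but conduction through it is effectively instantaneous on this timescale. A smaller burst of 80–180 Hz power still peaks at the same time. As long as the peaks stand clear of the shuffled control, I lose only some precision. Both arrays also get the same filtering and the same video event times, so any common delay drops out on subtraction.

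I'll report the lag for each animal, with its spread across the five sessions. I expect it to be a good estimate of the lag between these regions' activity peaks in an undisturbed brain, with the same region leading by about the same amount.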